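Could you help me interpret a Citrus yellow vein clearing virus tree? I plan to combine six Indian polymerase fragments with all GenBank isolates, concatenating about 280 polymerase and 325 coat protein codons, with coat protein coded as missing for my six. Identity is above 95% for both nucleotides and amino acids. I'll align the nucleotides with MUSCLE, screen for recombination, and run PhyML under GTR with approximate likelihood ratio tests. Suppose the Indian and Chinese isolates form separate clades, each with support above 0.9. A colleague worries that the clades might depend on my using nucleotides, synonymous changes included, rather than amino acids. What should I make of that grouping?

The natural reading is that the sampled Indian and Chinese isolates belong to two distinct, geographically associated lineages, with good support for each.

Could including synonymous changes have created that split? They become misleading mainly when third codon positions have changed so often that they are saturated, or when lineages differ so much in base composition that unrelated sequences group together. Neither is a realistic concern above 95% nucleotide identity. Even if every difference fell at a third position, fewer than about 15% of those positions would differ between two isolates. That is well short of saturation, and GTR corrects for the occasional repeated substitution.

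At this depth, synonymous changes are valid records of ancestry and probably supply most of your signal. Across the roughly 840 polymerase nucleotides that place your six isolates, a pair could differ at up to about 40 sites, whereas translation would leave at most about 14 differences, and probably fewer. An amino acid tree might therefore have weaker support or leave the clades unresolved, but that would reflect discarded information and would not contradict the nucleotide tree.

The grouping holds, and nucleotides are the right choice for isolates this closely related. With a clean recombination screen, report that the Indian and Chinese isolates form separate clades with approximate likelihood ratio support above 0.9, stating that your six were placed using the polymerase fragment.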